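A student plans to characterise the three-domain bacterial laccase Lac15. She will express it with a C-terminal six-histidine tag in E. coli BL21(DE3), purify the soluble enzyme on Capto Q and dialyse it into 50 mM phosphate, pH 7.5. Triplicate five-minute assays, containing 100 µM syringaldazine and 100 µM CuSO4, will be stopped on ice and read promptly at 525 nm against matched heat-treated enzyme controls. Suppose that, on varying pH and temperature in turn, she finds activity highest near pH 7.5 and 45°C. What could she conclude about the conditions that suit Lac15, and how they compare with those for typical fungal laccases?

If these optima proved wrong despite clean blanks, where would I look? The heat-treated controls cover oxidation by copper or air, but they cannot show what happens to colour made by active enzyme. Oxidised syringaldazine fades, and its stability depends on pH and temperature. To create a neutral peak from a truly acidic one, though, most of the product would have to vanish selectively from the acidic tubes. With five-minute assays read promptly, I think that unlikely.

I also notice that ice slows the enzyme without killing it, which an inactive blank cannot reveal. A brief cold interval should add little to five warm minutes, so it might flatten the temperature curve slightly but hardly move its peak.

Then I wonder whether the substrate flatters the comparison. Fungal laccases often peak around pH 3 with ABTS but at roughly pH 5 to 6.5 with syringaldazine. The latter is the fair benchmark, and pH 7.5 still lies above it.

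I think she can conclude that her tagged Lac15 oxidises syringaldazine best near pH 7.5 and 45°C in this copper-supplemented assay. It favours neutral to mildly alkaline conditions, whereas typical fungal laccases favour acidic ones. Its temperature optimum is moderate and overlaps the fungal range, and it describes activity over five minutes, so it does not establish prolonged stability at 45°C.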